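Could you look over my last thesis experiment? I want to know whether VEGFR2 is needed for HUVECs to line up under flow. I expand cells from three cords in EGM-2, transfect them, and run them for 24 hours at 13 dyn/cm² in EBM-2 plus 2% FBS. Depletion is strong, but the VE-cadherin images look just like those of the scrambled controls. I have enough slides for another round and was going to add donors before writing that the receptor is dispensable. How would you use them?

I would spend them on M199. More donors in EBM-2 will probably repeat your negative result, because HUVECs can align and elongate there with VEGFR2 depleted. With M199 as the base, both responses become sensitive to the knockdown, even without added growth supplements.

1. Divide each donor's cells among scrambled, VEGFR2 and Tie-2 siRNAs. Tie-2 loss should disrupt remodeling in either base.
2. Plate 100,000 cells/cm² on fibronectin and allow 48 hours in EGM-2.
3. Four hours before flow, give half the slides M199 and half EBM-2, each with 2% FBS and antibiotics.
4. Run everything at 15 dyn/cm² for 24 hours. Check the Tie-2 slides in M199 for slight detachment.
5. Measure orientation and axis ratio in over 500 cells from at least five fields per channel.
6. Using channels as replicates and accounting for donor, test whether the knockdown effect differs between media.

A phospho-VEGFR2 blot cannot replace this, since shear activates the receptor in EBM-2 as well. Support for the medium effect is still narrow, so let this comparison decide your wording, and name the medium in your conclusion.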